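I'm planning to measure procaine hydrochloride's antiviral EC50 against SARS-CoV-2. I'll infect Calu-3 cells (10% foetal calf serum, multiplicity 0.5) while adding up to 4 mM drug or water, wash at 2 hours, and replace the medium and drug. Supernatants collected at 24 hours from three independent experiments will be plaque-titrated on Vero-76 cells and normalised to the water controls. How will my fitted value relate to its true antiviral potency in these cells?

Virus yield reflects cell health as well as replication, so toxicity is the first consideration. Procaine is a weak base that can vacuolate cells at millimolar concentrations, but it is among the less cytotoxic local anaesthetics. To mimic a halving of yield, it would need to remove roughly half of the productive capacity near the EC50. Calu-3 cells double over two days or more and are usually infected near confluence, so even complete growth arrest would cost at most roughly 30%, and probably much less. Some stress at 4 mM is plausible, but would mainly affect the bottom of the curve.

Drug loss is the second. Human plasma hydrolyses procaine within minutes, but foetal calf serum has little butyrylcholinesterase and is diluted tenfold. Millimolar drug is a large reservoir, renewed at two hours, so slower chemical and cellular hydrolysis should cause only a modest shift.

Carryover into the plaque assay is minor, since a thousandfold dilution leaves at most 4 µM.

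The fitted EC50 should therefore be a reasonable estimate of potency in Calu-3 cells for this inoculum and 24-hour exposure. A parallel viability curve on uninfected cells would document the selectivity margin and identify any top dose to exclude.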